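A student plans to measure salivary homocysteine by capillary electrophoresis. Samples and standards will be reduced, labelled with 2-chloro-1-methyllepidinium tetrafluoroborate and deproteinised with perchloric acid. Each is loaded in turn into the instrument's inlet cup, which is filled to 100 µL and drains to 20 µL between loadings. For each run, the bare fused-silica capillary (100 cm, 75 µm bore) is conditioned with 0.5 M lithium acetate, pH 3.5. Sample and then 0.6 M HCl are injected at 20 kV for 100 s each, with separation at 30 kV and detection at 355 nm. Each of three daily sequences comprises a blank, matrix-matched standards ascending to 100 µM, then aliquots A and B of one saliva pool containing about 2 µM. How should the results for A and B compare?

Two aliquots of one pool should agree unless something survives from earlier runs. That matters here because A follows a standard fifty times more concentrated, so even 1% carryover would add about 1 µM to a 2 µM sample.

One possible reservoir is the capillary wall, since the labelled thiol is cationic and could bind to silica. At pH 3.5, however, the silanols are mostly protonated, and 0.5 M lithium competes strongly for the remaining sites. The capillary holds only about 4.4 µL and is reconditioned for each run, so wall carryover should be minor.

The inlet cup is a much larger reservoir. Draining to 20 µL and refilling to 100 µL makes each loading 20% previous liquid and 80% new. Injection does not use up the residue: roughly 100 µA for 100 s moves about 0.1 µmol of charge, against tens of micromoles of ions in the acidified sample. Stacking then concentrates old and new analyte alike.

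Taking the top standard as 100 µM, the cup for A contains 0.2 × 100 + 0.8 × 2, or about 22 µM. For B it contains 0.2 × 22 + 0.8 × 2, or about 6 µM. These figures are approximate because the ascending standards are themselves diluted by their predecessors. Any buffer or acid loaded through the same cup would reduce the carryover, but no cup wash is specified. The opening blank precedes the standards and cannot reveal the problem.

As described, A should therefore read roughly three to four times higher than B, with both above the true 2 µM, and the pattern should recur each day. Fresh vials or complete emptying and rinsing would fix it. Otherwise, four blank fill-and-drain cycles before loading A would cut the residue to about 0.03 µM. A blank run after the top standard should confirm this, after which A and B should agree.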